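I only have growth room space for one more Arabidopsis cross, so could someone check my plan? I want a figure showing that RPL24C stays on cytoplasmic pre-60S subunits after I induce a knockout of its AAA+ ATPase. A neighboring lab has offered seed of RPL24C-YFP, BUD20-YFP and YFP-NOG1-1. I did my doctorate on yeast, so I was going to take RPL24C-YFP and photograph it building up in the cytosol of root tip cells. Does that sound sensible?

Spend your one cross on YFP-NOG1-1. It starts in the nucleolus with very little in the cytosol, so failure to recycle produces an obvious change. As you know from yeast, Nog1 comes off after Rlp24, and plants are presumed to follow that order. BUD20-YFP responds too, but has only qualitative backing.

Your yeast experience would mislead you with RPL24C-YFP. Healthy root cytosol is already roughly as bright as the nucleolus, and the knockout makes it fainter. Retention still happens, but you cannot pick out the bound fraction within a shrinking total.

Look at a few donated seedlings before crossing to make sure the cytosol really is dim. Also check shuttling with 10 µg/mL leptomycin B, which should confine the reporter to nuclei. For the figure, compare control and three-day-induced meristems using one microscope configuration, and plot mean cytosolic intensity after background subtraction. Include plenty of controls, because the assay is lightly tested and has no accepted cutoff.

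Pair the images with mass spectrometry of cytosolic 60S fractions from six-day-induced callus. Enrichment of all three proteins, normalized to total signal, would support your retention claim.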